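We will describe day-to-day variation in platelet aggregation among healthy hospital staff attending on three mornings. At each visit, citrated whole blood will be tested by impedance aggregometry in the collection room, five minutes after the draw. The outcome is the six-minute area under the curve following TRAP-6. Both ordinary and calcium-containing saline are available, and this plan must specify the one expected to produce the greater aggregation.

The primary analysis will use measurements made in plain 154 mM NaCl. Supplementing with 3 mM CaCl₂ benefits blood that has stood for 30–120 minutes, but at our interval we expect that response to be about 30% depressed, leaving it below the already complete saline response. Because this expectation has limited support, we will first test both diluents on split samples from several volunteers at five and 30 minutes. We will report the mean paired difference, saline minus calcium, with its 95% confidence interval separately for each time, and confirm the choice from the five-minute estimate.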